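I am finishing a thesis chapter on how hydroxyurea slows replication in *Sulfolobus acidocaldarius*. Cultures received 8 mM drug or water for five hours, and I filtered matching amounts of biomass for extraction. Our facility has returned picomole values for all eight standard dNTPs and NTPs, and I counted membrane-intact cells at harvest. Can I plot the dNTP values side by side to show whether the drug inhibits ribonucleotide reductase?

That plot could make nucleotide loss from dead cells look like enzyme inhibition. Start by plotting summed NTPs against intact cell number. If both groups share one proportional relationship, compare their dNTP/ΣNTP ratios. If they do not, plot dNTPs per intact cell, as elevated NTPs can also imitate depletion.

With the reductase spared, unused precursors should collect. Anticipate roughly two to three times the control ratios for dATP, dGTP and dTTP, with dCTP as much as halved. Published patterns are inconsistent, so test this in your species, including at a milder dose.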